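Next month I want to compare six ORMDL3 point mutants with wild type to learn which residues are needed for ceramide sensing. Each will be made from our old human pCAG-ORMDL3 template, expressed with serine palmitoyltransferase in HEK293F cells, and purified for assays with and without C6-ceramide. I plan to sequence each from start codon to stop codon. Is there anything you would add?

Extend your sequencing upstream, starting with the template, because every mutant will inherit its junction. One 14-base cloning remnant there is known to leave most ORMDL3 apparently clipped at the N-terminus in this setup. It binds the enzyme normally, yet the purified complex loses ceramide inhibition, so even wild type would look defective. Taking out the remnant repairs this, whether the cause proves to be internal initiation or proteolysis. Reclone to drop any leftover bases, retain the native asparagine at position 2, and build all six mutants on that template.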